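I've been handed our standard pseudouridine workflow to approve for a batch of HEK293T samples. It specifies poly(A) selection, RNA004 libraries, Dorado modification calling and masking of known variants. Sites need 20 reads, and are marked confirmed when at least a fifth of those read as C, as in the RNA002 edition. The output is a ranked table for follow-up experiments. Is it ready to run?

The chemistry has been updated, but the confirmation step hasn't, and that step works by catching the sequencer in an error. Nothing obliges a new system to repeat its predecessor's errors. If it stops, the check starts rejecting correct answers without any sign of malfunction.

In this workflow, confirmation means pseudouridine being misread as C. With RNA004, a position can be fully modified, receive a Dorado estimate above 90%, and show hardly any Cs. Our table could therefore omit many real sites, and we'd direct follow-up towards whichever ones happen to miscall. That rests on few synthetic contexts, and other groups' results are mixed, so I'll check it here with modified oligonucleotides and their unmodified partners.

I won't approve it yet. The mismatch rule comes out, and I'll make sure that C calls aren't added to the modified total. The 20 reads must match the reference and be classified as modified or canonical. I'm adding a library of unmodified in vitro transcribed RNA, with the same model and thresholds, to give a false-positive rate for each 9-mer. We'll rank by Dorado occupancy minus that rate, with a 20% cutoff. "Confirmed" will be kept for passing sites backed by another method, such as chemical mapping in HEK293T.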